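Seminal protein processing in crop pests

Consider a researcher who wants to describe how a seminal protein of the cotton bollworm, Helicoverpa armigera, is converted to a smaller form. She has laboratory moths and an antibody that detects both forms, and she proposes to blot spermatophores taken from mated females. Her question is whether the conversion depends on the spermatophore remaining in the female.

Dissection confounds the sexes, because the spermatophore forms amid female secretions. In laboratory Spodoptera exigua, a male separated from his mate five minutes into copulation finishes his spermatophore externally. The seminal protein PBP4 is cleaved there anyway, probably by a male protease, so its cleavage does not require her continued presence. Whether bollworm males also finish is not established. The researcher should therefore try gently removing females at five minutes and watching the living males. If they complete spermatophores, she should blot these against virgin male accessory glands, which show the protein before transfer.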